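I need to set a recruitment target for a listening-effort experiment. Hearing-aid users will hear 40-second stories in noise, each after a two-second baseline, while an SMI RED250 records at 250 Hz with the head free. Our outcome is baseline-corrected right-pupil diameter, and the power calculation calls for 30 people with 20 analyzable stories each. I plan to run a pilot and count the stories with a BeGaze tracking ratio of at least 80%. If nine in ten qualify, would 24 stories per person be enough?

The usual approach estimates yield from the tracking ratio, the reported percentage of successful tracking, but that ratio does not count blinks as lost. In head-free RED250 recordings processed with BeGaze, many trials pass despite long gaps labeled as blinks. Even a near-perfect trial can lack about a third of one eye's signal, so raising the cutoff will not protect you.

Estimate your yield this way instead.

1. Export the pilot's raw timestamps, right-pupil diameters and event labels, without smoothing or interpolation.
2. For every story and baseline, count samples with a positive diameter and no blink label. Divide by the expected count, 10,000 per story or 500 per baseline, to get coverage. Find the longest blink too.
3. If coverage trails the ratio only by ordinary blinks of a few hundred milliseconds, keep your screen and normal blink removal. If you see large shortfalls or multi-second blinks, continue.
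4. After the 80% screen, drop stories with a blink over 5,000 ms. Review the survivors' coverage, since shorter gaps add up.
5. Require at least 200 valid baseline samples and no baseline blink over 500 ms. These limits are practical, though others might serve equally well.
6. Remove zeros and blink samples, plus 100 ms on each side of blinks. Record usable seconds and exclusions under each rule.
7. Divide 20 by the surviving fraction to estimate the stories needed.

The blink and baseline rules can remove over a third of trials that pass the ratio. Losing a third would leave you about 14 of 24 stories, and you would need about 34 to average 20.

"Why would it call such long gaps blinks, and does the plan hinge on that?"

Probably the detector has no maximum blink duration, though that is unconfirmed. The plan holds either way, because those stretches contain no usable pupil measurements. Set the session length from the pilot's raw-sample yield.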